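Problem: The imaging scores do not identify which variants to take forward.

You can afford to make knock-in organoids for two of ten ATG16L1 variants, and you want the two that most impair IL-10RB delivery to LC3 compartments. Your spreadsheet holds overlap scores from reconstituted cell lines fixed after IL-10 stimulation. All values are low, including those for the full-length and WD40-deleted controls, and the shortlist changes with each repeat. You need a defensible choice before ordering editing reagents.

These scores arise from counting whichever receptor vesicles happen to be with LC3 at the instant of fixation. IL-10RB visits are probably fleeting, so ligand alone leaves mostly background, and your shortlist is ranking noise. Normalising to nearly identical controls magnifies it.

Postpone the order and collect new images after bafilomycin A1 pretreatment. Its inhibition of V-ATPase-driven lipidation is no reason to avoid it here, as WD40-dependent IL-10RB overlap becomes visible under the drug.

Start with the controls, using 75–100 nM for one to two hours, followed by 30 minutes with about 50 ng/ml IL-10 plus drug. Optimal timing is not established, so adopt the shortest exposure that separates them well. Check background with drug alone and a shifted channel.

Then treat the whole panel identically. Measure the LC3-positive share of receptor vesicles per cell, list total vesicles separately, and compute (variant − deletion)/(full-length − deletion). Choose variants that repeatedly score closest to zero, remembering that mild defects may escape detection. If the controls remain indistinguishable, do not select on this assay.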